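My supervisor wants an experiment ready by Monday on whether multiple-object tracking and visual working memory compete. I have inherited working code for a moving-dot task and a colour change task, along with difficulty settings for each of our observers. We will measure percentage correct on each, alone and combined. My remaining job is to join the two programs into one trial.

The standard move is to run tracking while the colours are being retained, but that can load all the damage onto memory and conceal tracking's share. Observers may favour the intervening task, and neither our difficulty settings nor collecting its answer first would protect me.

So I will write one common timeline. Target rings and colours will come on at once, both probes will arrive at once, and only then will a random prompt select the sole response. I will look for a drop in each task against its single-task score from the same displays.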